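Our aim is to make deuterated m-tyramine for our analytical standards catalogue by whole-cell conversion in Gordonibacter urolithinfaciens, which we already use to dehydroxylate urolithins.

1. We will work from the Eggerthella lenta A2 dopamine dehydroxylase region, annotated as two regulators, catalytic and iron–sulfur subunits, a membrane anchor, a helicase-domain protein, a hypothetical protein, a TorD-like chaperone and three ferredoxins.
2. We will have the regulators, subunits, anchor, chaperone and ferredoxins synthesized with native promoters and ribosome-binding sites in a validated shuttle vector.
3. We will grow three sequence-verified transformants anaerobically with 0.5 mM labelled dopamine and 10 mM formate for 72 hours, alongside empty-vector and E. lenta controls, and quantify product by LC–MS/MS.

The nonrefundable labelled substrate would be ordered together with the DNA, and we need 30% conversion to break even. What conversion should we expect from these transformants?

The construct in step 2 drops two genes from the region in step 1, the helicase-domain protein and the hypothetical protein. I see nothing here showing that either is dispensable. Dopamine dehydroxylase is a molybdenum enzyme that must acquire its cofactors, fold and assemble before it works, and a poorly annotated gene within its cluster could serve any of those steps. A helicase-like domain may indicate an ATP-driven assembly factor rather than a role in DNA handling. Removing internal genes could also disturb expression of their neighbours.

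Could the host supply whatever is missing? Its urolithin activity shows that it makes the molybdenum cofactor and can deliver electrons to related enzymes, so I am not worried about a general inability to do this chemistry. But those enzymes have their own partners, and their activity does not establish that Gordonibacter can mature and export the membrane-anchored Eggerthella complex. The TorD-like chaperone helps, without necessarily being sufficient.

Native promoters and ribosome-binding sites worry me less, since the organisms are close relatives and both regulators are included. Formate is a reasonable electron donor, and deuterium at positions away from the reacting part of the ring should have little effect. Seventy-two hours is also a reasonable allowance for 0.5 mM substrate if the enzyme is active, but extra time will not rescue one that never assembles.

The controls would reveal failure only after the money was spent. E. lenta retains both omitted genes and its own membrane machinery, so it could convert well while all three transformants fail. Sequence verification would merely confirm that they share the intended design.

I would therefore budget for little or no conversion from these transformants, below the 30% needed. I am only moderately confident of that outcome, because I cannot assign functions to the missing genes, but very confident that break-even cannot be assumed. I would synthesize the intact region with both genes restored, and hold the labelled order until that strain clears 30% with ordinary dopamine under the planned conditions.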